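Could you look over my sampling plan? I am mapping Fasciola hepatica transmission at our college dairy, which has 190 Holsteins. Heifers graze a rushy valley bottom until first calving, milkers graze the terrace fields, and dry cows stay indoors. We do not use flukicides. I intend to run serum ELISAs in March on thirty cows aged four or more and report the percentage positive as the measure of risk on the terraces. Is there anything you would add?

Most people would start with those old cows, but even a large positive majority would not implicate the terraces. A few flukes surviving from the valley can apparently sustain antibodies for years in many untreated cows. I would do this instead.

1. Verify each cohort's grazing and treatment records.

2. Spread the March sampling across second-season heifers, first-lactation cows and your oldest cows. Record S/P%, which is 100 times corrected sample absorbance divided by corrected positive control absorbance.

3. Run coproantigen tests or egg counts on the cows, and plot everything by age. Waning antibodies with few eggs favour carryover. Persistently high antibodies, strong antigen and several shedders favour reinfection. This distinction has little field evidence behind it and no validated cutoff.

4. Check it by following seronegative milkers on the terraces, with no fresh grass from elsewhere. Rebleed at housing, and collect faeces in winter or spring, once new infections are detectable.

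Report seroconversion as your measure of terrace risk. If there is none, focus control on the heifers, watch bulk milk antibodies, and repeat after a particularly wet year.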